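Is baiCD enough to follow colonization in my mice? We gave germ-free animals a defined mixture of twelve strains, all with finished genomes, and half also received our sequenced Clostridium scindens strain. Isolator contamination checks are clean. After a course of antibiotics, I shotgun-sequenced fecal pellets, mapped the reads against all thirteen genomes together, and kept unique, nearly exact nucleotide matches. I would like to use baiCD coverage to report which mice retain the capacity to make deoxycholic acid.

Yes, baiCD will do the job here.

It becomes misleading when reads from an unknown, disturbed community, such as short bowel stool, are searched against a few Bai proteins. There, baiA, baiB, baiCD, baiF and baiH can all turn up despite almost no secondary bile acids, probably because other bacteria carry related enzymes. Such samples need a call based on baiE, with diverse references.

You know every genome in your animals, and all of them compete for each read. A read from a related enzyme maps to its own genome, and an ambiguous read is discarded. There is also no unknown producer for your references to miss. Unique baiCD matches therefore come from your C. scindens strain, which carries the whole pathway.

Go ahead and count baiCD fragments, divide by gene length in kilobases and by millions of mapped fragments, and compare animals. Use the mice that never received C. scindens as negative controls. As with any sequencing assay, report zero counts as below detection, since antibiotics may leave a small surviving population.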